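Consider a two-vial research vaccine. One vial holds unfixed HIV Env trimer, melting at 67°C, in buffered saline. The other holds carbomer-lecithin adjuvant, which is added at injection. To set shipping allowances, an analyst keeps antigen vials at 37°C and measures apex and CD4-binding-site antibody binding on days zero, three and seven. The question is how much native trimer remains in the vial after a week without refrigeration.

The usual approach, sampling sparsely and expecting modest loss, fails when unfixed Env is warmed in carbomer-lecithin. There both antibody signals can vanish within three days, although saponin leaves about half after a week. Here, however, the heated vial contains only protein and saline, so the adjuvant cannot affect the result. Keep the planned schedule. For each antibody, calculate 100 × response at time t / untreated starting response within the linear range, and confirm the trimer band on a native gel. Expect most binding, roughly nine-tenths, to remain.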